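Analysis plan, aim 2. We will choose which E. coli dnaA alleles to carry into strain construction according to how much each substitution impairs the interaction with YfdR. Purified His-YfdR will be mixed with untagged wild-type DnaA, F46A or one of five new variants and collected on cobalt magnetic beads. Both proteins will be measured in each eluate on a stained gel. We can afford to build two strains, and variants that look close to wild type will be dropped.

Alleles will be scored with YfdR input fixed and DnaA doses matched. Using standard curves, we will calculate net DnaA as the amount recovered with YfdR minus the amount of that variant recovered without it. Eluted YfdR will be tabulated separately.

We will not score DnaA per eluted YfdR. Wild-type DnaA increases YfdR recovery on these beads, by an unresolved mechanism, whereas F46A does not. That ratio therefore moves F46A toward wild type and could cost us other useful alleles. The two variants with the lowest net DnaA will go forward.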